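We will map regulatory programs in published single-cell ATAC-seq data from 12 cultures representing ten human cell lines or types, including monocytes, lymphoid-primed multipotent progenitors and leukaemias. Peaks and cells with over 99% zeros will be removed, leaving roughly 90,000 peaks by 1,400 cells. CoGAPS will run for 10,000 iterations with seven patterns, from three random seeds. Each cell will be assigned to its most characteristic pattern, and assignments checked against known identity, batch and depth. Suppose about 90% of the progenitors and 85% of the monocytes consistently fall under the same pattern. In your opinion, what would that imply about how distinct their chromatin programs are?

Let's start by counting what we have to share out. We have ten cell types and seven patterns, and each cell gets one label. If each type mostly stays together, at least three must join a pattern already occupied, however distinct their chromatin is. A pattern spent on batch or depth tightens that further.

So which types get merged? CoGAPS gains most by fitting large blocks of signal. We average roughly 120 cells per culture, and a line sampled twice, or yielding several times more fragments, has a stronger claim on a pattern than a small, shallow primary population. Three seeds face the same shortage, so their agreement doesn't remove it. Assignment then hides what differences remain: cells weighted 0.6 and 0.4 on patterns A and B get the same label as cells weighted 0.6 and 0.4 on A and C.

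We also lose distinctions at the filter. A peak needs about 14 of 1,400 cells, so one private to 120 cells needs roughly 12% detection, against 6% if two such populations share it. Sparse enhancer detection can easily fall in that range, favouring shared peaks.

We could therefore conclude very little about how distinct these programs are. Most likely, two different populations share enough blood-lineage or primary-cell signal to be merged at seven patterns. We should compare their full weight vectors, rerun with roughly 10 to 20 patterns, and test depth-matched pseudobulk accessibility before the sparsity filter. We would expect them to separate, with stronger C/EBP and AP-1 motif accessibility in monocytes.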